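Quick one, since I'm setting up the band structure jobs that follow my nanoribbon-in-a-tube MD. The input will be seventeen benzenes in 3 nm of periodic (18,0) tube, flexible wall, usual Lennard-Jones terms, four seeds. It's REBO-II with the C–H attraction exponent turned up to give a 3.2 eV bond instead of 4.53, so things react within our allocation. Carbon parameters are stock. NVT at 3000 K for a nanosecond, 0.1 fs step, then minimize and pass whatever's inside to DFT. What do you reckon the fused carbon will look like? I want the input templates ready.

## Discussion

An (18,0) tube is about 1.41 nm across, leaving room for a narrow ribbon or an inner carbon shell about 0.7 nm in diameter. The 0.1 fs step is adequate, and the stock carbon wall should largely survive a nanosecond at 3000 K. What decides the product is whether its edges stay terminated.

Weakening C–H speeds up the initial reactions, but it also changes which products are stable. Hydrogen is what lets a narrow ribbon keep open edges, and each terminating bond is now worth about 1.3 eV less. Since H–H and C–C are unchanged, converting two C–H bonds into hydrogen gas and a new carbon bond becomes roughly 2.7 eV more favorable. The periodic tube retains that gas, so some hydrogen will reattach, but at 3000 K the weakened bonds are unlikely to protect a continuous edge. Bare edges should then join, incorporate pentagons and curl, helped by the surrounding wall.

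The carbon inventory limits the result. Seventeen benzenes supply 102 atoms. A fitting inner tube, approximately (9,0), needs about 250 atoms to span 3 nm, so there is only enough for a capsule a little over 1 nm long. A nanosecond may leave it incompletely closed, with chains or smaller fragments attached. Minimization will preserve that connectivity, and DFT relaxation will not unroll it.

The most likely product is therefore a hydrogen-poor, defective cage or short tube fragment, accompanied by molecular hydrogen. The degree of closure is uncertain and should vary among seeds, but a clean periodic ribbon is unlikely. Prepare templates for a finite, possibly spin-polarized cluster inside the host, with projected densities of states and nearly flat guest levels expected. If ribbon bands are the goal, build a hydrogen-terminated ribbon directly.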